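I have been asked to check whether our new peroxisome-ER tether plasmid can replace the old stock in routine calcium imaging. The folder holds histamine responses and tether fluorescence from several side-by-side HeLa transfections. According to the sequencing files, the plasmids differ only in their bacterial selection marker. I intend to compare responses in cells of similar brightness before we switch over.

Both plasmids encode exactly the same tether. Had the linker changed, equal brightness could conceal different peroxisomal targeting or positioning, and I would compare with ACBD5 depleted as well as intact to expose differences in rescue. A bacterial marker changes nothing in the tether protein, so my ordinary comparison stands.

I will select a shared brightness range, average baseline, peak and rise per transfection, and calculate paired differences. We can switch if their confidence intervals fall within tolerances I set beforehand.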